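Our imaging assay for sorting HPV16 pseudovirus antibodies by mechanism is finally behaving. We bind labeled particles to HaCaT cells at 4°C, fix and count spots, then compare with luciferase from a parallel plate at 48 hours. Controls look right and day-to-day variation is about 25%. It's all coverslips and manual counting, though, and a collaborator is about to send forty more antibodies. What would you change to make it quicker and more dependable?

I would move to 96-well optical plates with automated imaging and counting, and keep the cold binding assay as your screen. Variation of 25% is workable for separating strong blockers of initial attachment from antibodies that leave it intact.

- Run luciferase titrations first. Then image each neutralizer at about its IC90 and tenfold higher, in triplicate on two days. Use the same particle dose and premix for both readouts, or confirm neutralization at the imaging dose.

- Seed roughly 10,000 to 15,000 cells per well the day before, aiming for 60 to 70% confluence. Fill the outer wells with buffer, and wash gently with a multichannel on a chilled metal block.

- Add nuclear and cell outline stains, and acquire about nine fields per well as short z-stacks, focusing independently of the virus channel.

- Use one fixed CellProfiler or Fiji pipeline to report spots per cell, total intensity and spot brightness. Fewer, brighter spots suggest aggregation. Score cell and matrix signal separately, because HPV16 binds strongly to the matrix HaCaT cells deposit.

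- Put no-virus, isotype and heparin controls on every plate, plus H16.V5 and H16.U4 as mechanistic references if you can get them. Normalize within each plate, and treat wells rather than cells as replicates.

- Reserve one labeled particle lot for the whole panel, in single-use, low-binding tubes, and keep cell passage and time since seeding consistent.

Before the antibodies arrive, check the pipeline against your manually counted images and run one plate of antibodies you have already classified. Set the categories then, for example under 30% of control binding as blocked, over 70% as retained at 4°C, and anything between as needing a full titration. Also check that the new antibodies do not quench the label or compete with any detection antibody.

Cold binding may mostly report heparan sulfate tethering and miss a loss of stable attachment at 37°C. Whether that matters for HPV16 is uncertain, so before calling the retained group post-attachment blockers, run them on a plate bound at 37°C and count all particles per cell, surface and internal.

If you have no automated microscope, a motorized stage with chambered coverglass gets you much of the benefit. Flow cytometry is faster, but loses the matrix information, and trypsin can strip bound particles.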